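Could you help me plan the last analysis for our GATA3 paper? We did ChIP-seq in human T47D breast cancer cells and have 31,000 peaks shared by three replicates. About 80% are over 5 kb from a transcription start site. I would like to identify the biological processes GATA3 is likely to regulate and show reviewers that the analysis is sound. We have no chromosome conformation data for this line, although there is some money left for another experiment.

The usual approach gives every peak to its nearest gene, which misses enhancers acting across intervening genes. Keeping only peaks with documented links is no cure, because incomplete catalogs discard real signal. Combine the two as follows.

1. Assign peaks within 5 kb of a start site to the nearest gene.
2. Pool public DNase hypersensitive sites and CAGE enhancers across cell types, removing those promoter windows. Preserve their boundaries otherwise, as widening them to 1 kb usually makes results worse.
3. Merge links from direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, permitting multiple targets. Merely sharing a CTCF loop adds little.
4. Give every distal peak still unassigned to the nearest start site. This matters most, because the links' advantage depends on the map covering the entire genome.
5. Test gene sets with Poly-Enrich, which corrects for each gene's assigned sequence length.

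For reviewers, evaluate this map and a nearest-gene baseline on several factors. Use each factor's own GO biological process terms containing 15–2,000 genes as positives. Draw equally many size-matched negatives, excluding close relatives of the positives. At FDR < 0.05, count true positives (TP), false positives (FP) and false negatives (FN), then average F1 = 2TP/(2TP + FP + FN) over ten draws. Compare maps by paired Wilcoxon tests on identical peak sets, since scores climb with peak count, and confirm your choice on held-out factors.

Expect a clear gain for distal peaks but a modest one with promoters included. GO annotations only approximate true regulation, and this score favors coverage. Any claim about a particular enhancer's target needs stricter evidence from T47D cells. For enrichment alone, save your money, since pooled maps generally serve about as well as cell-matched ones.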